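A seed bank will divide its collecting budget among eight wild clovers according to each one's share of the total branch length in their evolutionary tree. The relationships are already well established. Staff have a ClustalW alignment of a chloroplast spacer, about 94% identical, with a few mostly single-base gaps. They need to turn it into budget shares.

Most people would first treat gaps as missing, which discards real change. Indels accumulate along branches, so they carry information about length. ClustalW merges some unrelated positions even at 94% identity, creating false histories that can make an indel model slightly worse for branching order. Enough length information can nevertheless survive, and shares depend on relative lengths. Therefore, fit the established tree with the indel model and divide each clover's allotted length by the total. Expect a modest benefit. Evidence for shares specifically is indirect, so check by simulating, realigning, and comparing both treatments against the known shares.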